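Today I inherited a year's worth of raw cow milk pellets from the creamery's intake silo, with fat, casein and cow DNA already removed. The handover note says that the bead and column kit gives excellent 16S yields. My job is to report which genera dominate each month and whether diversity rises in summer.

Excellent yields can hide skewed proportions. Beads alone, however vigorous, tend to shortchange Staphylococcus, Streptococcus and Shannon diversity. I will start with half an hour in lysozyme and mutanolysin, follow with half an hour in proteinase K, and only then beat. Since harder is not automatically truer, I will score gentle and hard beating against a known whole-cell mixture of those genera, Gram-negatives and Corynebacterium, keeping the closer match. Reports elsewhere conflict, so I will also check replicate silo pellets with and without the digestions.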